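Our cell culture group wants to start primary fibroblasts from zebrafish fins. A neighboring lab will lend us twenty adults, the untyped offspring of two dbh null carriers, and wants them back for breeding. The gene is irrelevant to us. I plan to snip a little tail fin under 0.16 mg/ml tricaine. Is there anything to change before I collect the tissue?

Halve the tricaine for every donor, including the first. Around five of those fish should be dbh homozygotes, which often die after 0.16 mg/ml but survive 0.08 mg/ml. Combine 2 ml of buffered 4 mg/ml stock with 98 ml of system water. Wait patiently until each fish ignores a gentle pinch, snip, and return it to fresh water immediately. This concentration reflects one laboratory's practice, so recheck the donors tomorrow and have any dead ones genotyped. Tell the owners that homozygotes also sometimes die during or shortly after mating.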